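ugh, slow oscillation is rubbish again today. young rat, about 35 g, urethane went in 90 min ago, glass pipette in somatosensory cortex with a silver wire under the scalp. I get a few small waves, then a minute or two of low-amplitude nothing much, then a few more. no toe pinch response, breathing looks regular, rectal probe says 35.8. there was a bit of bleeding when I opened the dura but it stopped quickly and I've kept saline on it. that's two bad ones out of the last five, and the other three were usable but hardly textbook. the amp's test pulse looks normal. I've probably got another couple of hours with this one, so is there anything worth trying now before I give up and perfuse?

Yes, keep going. My best bet is that he's too deep and a little cool. Hold off on more urethane and turn up the gain during the gaps.

- Flat, spikeless gaps suggest suppression. Warm him to 37 °C, check the airway, give oxygen and 0.3 ml warm saline subcutaneously, and wait 30 minutes.
- Meanwhile, advance to about 1.5 mm below the pia. At 35 g he may be only P14 to 16, when slow waves are small and arise mainly in layer VI. In hindlimb cortex they reverse around 750 to 900 µm, so even 1 mm can look nearly flat.
- If both fail, suspect local damage from the bleed. Try a fresh pipette at least 0.5 mm away, again 1.5 mm deep. Good waves there settle it.
- Fast activity with spikes suggests urethane's activated state. If it dominates, add 10% of the original dose.

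If nothing improves within an hour, perfuse. Next time, start around 1.2 g/kg, top up to effect and leave the dura intact if possible. Check his age too, since slow waves are still maturing around P15.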